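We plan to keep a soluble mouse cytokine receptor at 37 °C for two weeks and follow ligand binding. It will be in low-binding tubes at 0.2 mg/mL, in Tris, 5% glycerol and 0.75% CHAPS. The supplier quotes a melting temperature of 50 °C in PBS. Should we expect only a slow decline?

Possibly, but your buffer has an abundant additive that the supplier's lacks, and weak interactions add up at high concentration. Acetate in vesicle-budding buffers, for instance, occupies a cargo-recognition pocket and possibly crowds cargo out.

If CHAPS favours your receptor's unfolded form, binding could fall early, making a sound formulation look poor. At 0.75%, it appears to bring the scaffolded SARS-CoV-2 receptor-binding domain's melting point from about 49 down to 37 °C, so that protein is best held near 25 °C.

Other labs see shifts in both directions, so measure yours. Scan tryptophan fluorescence from 20 to 95 °C with and without CHAPS, then incubate 10–12 °C below the midpoint in your own buffer, where the curve is still on its baseline.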